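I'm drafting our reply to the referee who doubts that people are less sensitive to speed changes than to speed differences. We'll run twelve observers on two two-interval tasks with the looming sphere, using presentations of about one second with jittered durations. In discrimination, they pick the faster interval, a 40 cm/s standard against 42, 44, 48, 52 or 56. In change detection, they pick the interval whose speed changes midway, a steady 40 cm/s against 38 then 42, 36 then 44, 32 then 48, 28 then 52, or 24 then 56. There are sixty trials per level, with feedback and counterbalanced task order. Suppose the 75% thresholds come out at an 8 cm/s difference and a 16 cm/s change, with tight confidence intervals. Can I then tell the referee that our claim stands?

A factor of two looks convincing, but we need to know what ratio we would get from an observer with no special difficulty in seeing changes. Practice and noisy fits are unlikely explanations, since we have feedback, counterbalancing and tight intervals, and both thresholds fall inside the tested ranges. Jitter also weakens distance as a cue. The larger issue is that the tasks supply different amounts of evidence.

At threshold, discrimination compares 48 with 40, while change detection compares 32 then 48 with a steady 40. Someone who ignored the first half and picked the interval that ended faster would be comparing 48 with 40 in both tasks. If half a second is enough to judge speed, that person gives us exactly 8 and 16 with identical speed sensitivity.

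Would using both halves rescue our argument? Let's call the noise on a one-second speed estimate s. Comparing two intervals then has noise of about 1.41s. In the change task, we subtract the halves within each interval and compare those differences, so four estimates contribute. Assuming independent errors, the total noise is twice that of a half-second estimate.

With half a second as good as a full second, that gives 2s and a change threshold of about 11.3 cm/s. With averaging over the whole presentation, each half has noise of 1.41s and the prediction becomes 16. Exceeding 11.3 would therefore prove little. We could reach 16 through shorter viewing time, or simply through observers comparing end speeds, with ordinary speed sensitivity in either case. Tight confidence intervals cannot separate accounts that predict the same number.

We cannot tell the referee that the claim stands. We should report both thresholds as departures from the steady interval, which makes each 8 cm/s, or 0.20 of the standard, and give the within-observer ratio on that scale with its confidence interval. The full 16 cm/s step can appear as a clearly labelled second analysis. Our reply should say that these results are consistent with comparing start or end speeds, without proving that observers did so, and that they establish no deficit.

To pursue perception of the change itself, we would need to vary the base speed between intervals enough that neither the starting nor the ending speed identifies the target.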